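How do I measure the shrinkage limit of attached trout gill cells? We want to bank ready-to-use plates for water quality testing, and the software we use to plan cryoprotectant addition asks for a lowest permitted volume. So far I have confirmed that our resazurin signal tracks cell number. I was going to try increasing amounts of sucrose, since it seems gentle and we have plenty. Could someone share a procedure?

Run an NaCl series alongside the sucrose, and use a limit that both support. Sugar sounds gentler, but in endothelial monolayers it can do more damage than salt at the same nominal osmolality. Sucrose alone could therefore understate volume tolerance, while salt alone could promise too much for sugary solutions. Not every lab sees this, and fish cells may differ, so let your own comparison decide.

1. Start from isotonic HEPES-buffered saline with calcium and magnesium. Make eight levels of each solute, evenly spaced from 500 to 4000 mOsm/kg.

2. Weigh per kilogram of water. Sucrose at molality m contributes roughly m(1 + 0.095m) Osm/kg, and NaCl contributes 1.85m to 2.0m, increasing with concentration. The 1500 level needs around 375 g or 38 g, respectively.

3. If you mix stocks, estimate osmolality as (V₁w₁M₁ + V₂w₂M₂)/(V₁w₁ + V₂w₂). Here V is volume, M is osmolality, and w is density times water mass fraction. This neglects nonideality, so follow up with osmometry.

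4. Take baseline resazurin readings, then give both series 15 minutes on the same plate. Wash back into isotonic buffer, culture for 24 hours, and reread.

5. Divide final signal by baseline, then by the same ratio for isotonic wells washed alike. Fit these yields separately for each solute to Y = A + (1 − A)/(1 + (ΔM/B)^C), with ΔM the excess over isotonic and A, B and C free.

6. Overlay the fits. Matching curves point to shrinkage injury. A gap suggests something more, so verify the osmolalities and check whether cells have lifted.

7. Stay below the first appreciable drop in the harsher curve. Isotonic osmolality divided by your chosen value gives the minimum fraction of osmotically active volume. Check whether your software expects that or total volume.

Before banking plates, try the entire cryoprotectant procedure. You will also need separate swelling and toxicity tests.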